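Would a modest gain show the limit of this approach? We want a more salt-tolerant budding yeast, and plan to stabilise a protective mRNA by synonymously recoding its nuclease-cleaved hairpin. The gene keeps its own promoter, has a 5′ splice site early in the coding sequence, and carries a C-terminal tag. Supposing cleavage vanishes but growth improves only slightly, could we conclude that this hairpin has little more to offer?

Best answer: You are erasing a signal by writing other sequence in its place. Cells read replacement sequence too, so an edit can close one route of loss while opening another, unseen by an assay for the first.

Here the new codons could supply an acceptor for your upstream splice site. The spliceosome would probably then send transcripts into decay, and you might abandon a useful target.

Synonymous edits can thus understate a pathway even when they block it completely. Before concluding anything, search the recoded region for new CAG or TAG triplets, especially after pyrimidine runs. Build a small in-frame deletion at the hairpin tip, and confirm that its protein works. Then disable the donor, alone and in the recoded gene. If that lifts the recoded strain to the deletion's level but does little alone, suspect added splicing, and judge the target by an allele without new junctions.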